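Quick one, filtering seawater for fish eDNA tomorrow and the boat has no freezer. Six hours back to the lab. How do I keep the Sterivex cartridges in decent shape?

Add preservative on the boat and they'll be fine for six hours. I'd use Longmire's buffer, which works at ambient temperature.

1. Wearing fresh gloves, filter promptly and push out the remaining water with an air-filled syringe.
2. Cap the outlet, add about 2 mL of buffer through the inlet, cap that and shake.
3. Bag each cartridge separately and keep it cool and dark. Treat a field blank identically.
4. Freeze at −20 °C at the lab. Warm to dissolve any precipitate before extraction, and extract the buffer too, since DNA ends up in it.

Buffer ATL also works and suits DNeasy extractions, or use 95% or stronger molecular grade ethanol. With no preservative, bury the drained, bagged cartridges in ice and freeze on arrival. Pack spare luer caps.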